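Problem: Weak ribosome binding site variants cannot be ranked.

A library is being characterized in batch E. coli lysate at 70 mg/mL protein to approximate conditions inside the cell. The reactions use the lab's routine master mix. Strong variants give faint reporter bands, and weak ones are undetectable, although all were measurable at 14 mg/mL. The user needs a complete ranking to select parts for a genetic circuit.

Remedy: Restore overall expression before ranking anything. Dense lysate needs more nucleoside triphosphates (NTPs) than a routine mix supplies, so adding lysate alone can cost most of the yield. Longer exposures leave that loss in place, and extra magnesium is unlikely to reverse it. Using one strong variant, compare normal, doubled and tripled NTPs at 70 mg/mL, then adjust magnesium around the winner. Expect output to move back toward the dilute level. Confirm this on another day and rerun the library under that condition. Leave the dilute recipe alone, since high NTPs inhibit it.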